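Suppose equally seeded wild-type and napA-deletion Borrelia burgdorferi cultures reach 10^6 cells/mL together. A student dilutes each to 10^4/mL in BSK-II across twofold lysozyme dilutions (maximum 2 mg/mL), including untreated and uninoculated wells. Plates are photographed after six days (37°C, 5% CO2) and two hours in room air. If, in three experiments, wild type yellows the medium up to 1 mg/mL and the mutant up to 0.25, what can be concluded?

I'm reading growth through acidification of phenol red, so I first wonder whether a slower mutant could simply miss the day-six deadline. Yellowing takes roughly ten or more doublings from this inoculum, so a substantial growth defect could matter. But the equally seeded cultures reached 10^6/mL together, and the mutant yellows its low-dose wells on time. A subtle late defect might tip one borderline well, but is unlikely to produce a consistent two-dilution gap.

Could the colour come from something other than growth? Dissolved CO2 acidifies the medium, but both strains get the same two hours in air, and the uninoculated wells show any remaining tint. Acidity from the lysozyme stock would yellow the highest doses for both strains, whereas those are the wells that fail to turn.

I would conclude that the deletion strain is about fourfold more susceptible to growth inhibition by lysozyme under these conditions, with a colour-based MIC of 0.5 mg/mL against 2 mg/mL for wild type, within the resolution of twofold dilutions. That fits a role for NapA in protecting the envelope, although colour doesn't establish killing or mechanism, and complementation would tie the effect specifically to napA.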